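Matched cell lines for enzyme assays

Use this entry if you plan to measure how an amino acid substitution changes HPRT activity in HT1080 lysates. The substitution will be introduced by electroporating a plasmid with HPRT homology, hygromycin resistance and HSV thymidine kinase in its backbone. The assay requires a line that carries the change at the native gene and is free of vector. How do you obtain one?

1. Build an I-SceI site into the homology about 0.5 to 1.2 kb from the substitution. Changes close to the break often disappear.

2. Leave the donor circular. Although free ends promote recombination, digesting first reduces resistant colonies to about a third of the yield from step 3 and may leave no targeted line to assay.

3. Electroporate 10 micrograms of donor and 12.6 to 13.3 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL. The nuclease raises targeting by the circle roughly tenfold.

4. Select thousands of colonies in hygromycin, because only around one per thousand is targeted.

5. Confirm both junctions and loss of the unmodified locus by PCR, then sequence the substitution. Correct insertion does not guarantee that it survived.

6. Apply ganciclovir to recover cells that have shed the backbone. Targeting inserts the entire plasmid and duplicates the homology, so the initial clones are unsuitable for the assay.

7. Genotype again, since only a minority of survivors both lack backbone and retain the substitution. Make lysates from those that pass both tests.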